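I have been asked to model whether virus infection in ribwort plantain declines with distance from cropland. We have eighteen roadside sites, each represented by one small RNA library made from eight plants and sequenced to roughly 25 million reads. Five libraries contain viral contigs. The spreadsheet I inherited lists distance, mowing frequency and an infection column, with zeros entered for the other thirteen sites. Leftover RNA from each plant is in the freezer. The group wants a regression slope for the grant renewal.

My model needs infected plants out of plants tested, and that column contains no such counts. The five positive libraries each mean at least one infected plant. The thirteen zeros could mean anything from none to eight.

Could I defend them by dividing the strongest signal by eight and arguing that one plant would have shown up? No. That assumes infected plants yield similar amounts of viral small RNA. Yield depends on virus abundance and host silencing, and can differ by orders of magnitude within a species. Even a wholly infected pool can look blank at this depth. If yield changes with distance from crops, I could fit a convincing slope where prevalence is flat.

So my order of work is:

1. I will secure the individual extracts.
2. I will list candidates from all contigs and previous local surveys, adding newly described regional viruses to the search database.
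3. I will map all eighteen libraries to each candidate, recording contigs, coverage and reads per million (mapped divided by total, times one million). Any two of a contig, over 60% coverage and over 200 reads per million will flag a virus. Failure to flag settles nothing.
4. I will test all eighteen pools for every candidate by RT-PCR, with primers checked against our assemblies. The thirteen blanks matter most.
5. I will run positive and negative controls, sequence the bands to exclude host products, and re-extract unexpected positives.
6. I will test every plant from RT-PCR-positive pools, calculate each site's proportion with a binomial interval, and fit the regression to those counts, allowing for clustering by site.

Evidence on how often sequencing misses infections is thin, so I cannot borrow a correction factor. My paired results will show how it behaves in plantain. Until then, I am replacing each zero with "not detected by small RNA sequencing; number infected undetermined," and the slope waits.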